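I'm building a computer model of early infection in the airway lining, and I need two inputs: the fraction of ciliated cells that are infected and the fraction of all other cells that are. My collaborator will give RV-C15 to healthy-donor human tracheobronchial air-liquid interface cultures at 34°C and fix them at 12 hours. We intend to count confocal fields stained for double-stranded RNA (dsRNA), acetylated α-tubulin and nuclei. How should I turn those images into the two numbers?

Your images will record each cell after infection has had 12 hours to act on it. In these cultures, rhinovirus C replicates mainly in cells positive for the ciliated-lineage factor FOXJ1, and only some of those show an apical tubulin tuft. Sorting by tufts would move the rest into your "other" class, deflating the first input and inflating the second.

Have your collaborator add anti-FOXJ1 to infected and matched mock cultures. Use orthogonal views to match each dsRNA signal to its nucleus, then calculate:

- Ciliated-lineage fraction = cells positive for both dsRNA and FOXJ1 ÷ all FOXJ1-positive cells.
- Other fraction = dsRNA-positive, FOXJ1-negative cells ÷ all FOXJ1-negative cells.

Keep tuft status in its own column. The pattern comes from images without cell counts, and labs have reported differing results, so tabulate FOXJ1 against tufts in your infected cells. Many tufted cells without FOXJ1 would call for another lineage marker. Expect instead mostly FOXJ1-positive cells, some of them untufted, and on that result enter the two FOXJ1-based fractions in your model.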